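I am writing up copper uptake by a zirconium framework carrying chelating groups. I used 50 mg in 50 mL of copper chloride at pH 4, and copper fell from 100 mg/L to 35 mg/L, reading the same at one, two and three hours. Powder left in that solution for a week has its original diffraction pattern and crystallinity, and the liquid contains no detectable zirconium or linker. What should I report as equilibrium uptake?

Report 65 mg/g, calculated in the normal way as (100 − 35) mg/L × 0.050 L / 0.050 g, and state your conditions and contact time. Early values can overstate equilibrium when a framework transforms and gives up bound metal. ZIF-8 may surrender around a fifth to a quarter of its copper this way, although accounts conflict, so check with longer runs if you ever use it. Your solid remains intact after a week in the test solution, which removes that concern. Your three steady readings are a sound basis for the figure.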